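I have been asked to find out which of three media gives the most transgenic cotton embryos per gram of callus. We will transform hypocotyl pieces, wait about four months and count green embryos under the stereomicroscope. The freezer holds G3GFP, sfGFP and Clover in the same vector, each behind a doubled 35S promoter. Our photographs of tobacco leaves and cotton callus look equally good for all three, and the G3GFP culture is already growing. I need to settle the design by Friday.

I should use sfGFP or Clover for this count, even though the G3GFP culture is ready. G3GFP is strong in cotton callus but turns pale in somatic embryos, while the other two stay bright with the same vector and promoter. Choosing from our photographs could make me miss real transformants, and a medium that left more tissue undifferentiated could look misleadingly good.

My plan is as follows.

1. I will start an sfGFP culture. If we can obtain tdTomato, it is even handier for screening, because it stays strong and turns tissue pink under white light. I will avoid mRuby2, which is barely detectable in embryos.
2. I will use tobacco only to confirm that the construct works. Any untested variant must go through regeneration beside sfGFP, with vector and promoter unchanged.
3. I will image several independent lines as callus, embryos of matched stage and regenerated organs, fixing the settings within each color. At each stage I will calculate (candidate minus background) / (reference minus background), taking background from matching empty-vector tissue. A ratio that drops across lines after differentiation points to the variant. If both proteins fade, I will investigate the promoter or tissue. Doubled 35S can give strong signal in four-month somatic embryos, so I should not accept darkness as normal.
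4. I will check dim material by PCR and western blot before scoring it as untransformed or silenced. On plantlets I will image young leaves, since old ones can look dim despite holding plenty of protein.
5. For lines we keep, I will confirm that fluorescence segregates with the transgene in their progeny.

The cause of the fading is unknown. The rankings are qualitative, come from one cultivar and do not exclude insertion effects, so I will check our first embryos before trusting any comparison of media.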